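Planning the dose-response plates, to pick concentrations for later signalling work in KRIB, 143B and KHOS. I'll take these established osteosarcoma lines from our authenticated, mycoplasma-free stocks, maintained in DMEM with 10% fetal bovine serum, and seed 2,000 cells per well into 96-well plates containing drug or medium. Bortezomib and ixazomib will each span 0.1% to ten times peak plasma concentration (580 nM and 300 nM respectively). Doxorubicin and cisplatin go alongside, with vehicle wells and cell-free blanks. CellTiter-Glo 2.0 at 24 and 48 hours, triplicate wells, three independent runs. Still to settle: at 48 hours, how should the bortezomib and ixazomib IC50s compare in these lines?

Both drugs are peptide boronates that chiefly inhibit the proteasome's β5 site. Their biochemical potencies are similar, but ixazomib dissociates several times faster and generally needs higher concentrations to kill cultured cells. The planned ranges are 0.58 nM to 5.8 µM for bortezomib and 0.3 nM to 3 µM for ixazomib.

Long-term culture might have altered sensitivity relative to fresh tumour cells. That would matter for a prediction about patients, but the aim is to choose concentrations for these same lines, so their present sensitivity is exactly what is needed. To reverse the ranking, adaptation would have to favour one drug severalfold over another acting at the same site, which is unlikely without prior drug selection. All three lines derive from HOS, so agreement among them would be unsurprising and would say little about osteosarcoma generally.

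CellTiter-Glo measures ATP, so it combines killing, slowed growth and changes in ATP per cell. Adding drug at seeding may also increase apparent sensitivity while cells attach. These effects could shift absolute values modestly, but they apply to both drugs and should not change their order.

At 48 hours, bortezomib should have the lower IC50 in all three lines, probably by roughly three- to tenfold. Rough expectations are 5–30 nM for bortezomib and 20–200 nM for ixazomib, both within the tested ranges and below the stated plasma peaks. The 24-hour curves will probably be shallower or shifted to higher concentrations. Comparisons should be made in nanomolar, since equal percentages of peak plasma concentration are unequal doses. Two- to threefold dilution steps should resolve the curves, and the signalling concentrations can then be chosen separately for each drug from its fitted IC50.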